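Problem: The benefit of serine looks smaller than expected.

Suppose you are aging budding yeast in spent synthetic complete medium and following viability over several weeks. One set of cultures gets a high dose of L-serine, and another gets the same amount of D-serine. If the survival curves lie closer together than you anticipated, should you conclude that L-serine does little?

Reading the gap between isomers as the whole benefit assumes that D-serine is inactive, which can be wrong at high doses. In BY4741 in this medium with 2% glucose, D-serine extends lifespan at 10–30 mM, although it does nothing at 5 mM. A longer-lived baseline makes L-serine look weaker. Repeat the experiment in triplicate with untreated cultures beside matched doses of both isomers, beginning at 5 mM to test for an effect specific to L-serine. Judge the total benefit by subtracting the untreated mean lifespan from the L-serine mean.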